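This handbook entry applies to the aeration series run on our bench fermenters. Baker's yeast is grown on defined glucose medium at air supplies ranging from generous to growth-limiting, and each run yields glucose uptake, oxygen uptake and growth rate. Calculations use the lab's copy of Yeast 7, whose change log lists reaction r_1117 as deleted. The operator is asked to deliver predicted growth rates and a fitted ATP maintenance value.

Stock Yeast 7 overpredicts growth at high glucose-to-oxygen ratios because a loop runs through r_1117, an unsupported mitochondrial aspartate transport reaction. With that file, the reaction has to be blocked before any fitting. Our copy does not contain it, so that loop cannot run, and the standard procedure applies without further network edits.

1. Convert uptakes to millimoles per gram dry weight per hour, and growth to reciprocal hours. These are the model's units, and a conversion error would carry into the fitted parameter.

2. For each run, fix r_1714 at minus the glucose uptake and r_1992 at minus the oxygen uptake. Negative exchange flux denotes consumption. Both are needed because glucose alone gives a linear prediction that misses the shift to fermentation.

3. Set the remaining exchanges to match the medium, and leave ethanol and carbon dioxide free to exit. The model must be able to release what fermenting cells produce.

4. Maximize growth and confirm that the solver reports an optimal solution for every run. Save these predictions as a baseline against which to judge the fit.

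5. Repeat over a range of plausible ATP maintenance values, choosing the single value with the smallest sum of squared growth errors. A separate value for each run would merely absorb that run's error and have little predictive use.

6. Plot predicted against measured growth, and inspect the residuals across the aeration range, as for any calibration. Report slope and intercept along with correlation, since predictions can correlate well while all being too large.

7. File the predictions with the maintenance value, model version and range of uptakes covered, so that someone else can reproduce them. Do not extend the calibration to cultures receiving no oxygen, which have additional nutritional requirements and lie outside this series.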